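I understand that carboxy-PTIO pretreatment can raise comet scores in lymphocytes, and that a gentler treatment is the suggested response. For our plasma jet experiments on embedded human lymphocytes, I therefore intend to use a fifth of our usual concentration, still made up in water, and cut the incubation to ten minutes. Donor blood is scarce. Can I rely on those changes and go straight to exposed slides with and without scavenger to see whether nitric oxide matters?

Lowering the dose and shortening the incubation is what most people would try first, and it is the right place to start. It may not give you a condition that is both harmless and effective, though, so you need to test it.

The effect you are avoiding is large. Applied from a 1 mM stock in distilled water for 30 minutes at 37 °C, carboxy-PTIO leaves embedded lymphocytes with about 60% comet damage even without plasma, and exposure barely moves that figure. One possibility is that it harms only cells already stressed by water, which your revision still uses. Experience also differs from lab to lab, with some other cells and assays showing no added damage or a decrease. Exposed slides alone cannot tell you which case is yours.

Spend a few slides this way.

1. From one cell preparation, make unexposed slides with buffer, with water and with your reduced scavenger dose. Include a positive control. Embed and incubate exactly as you will for the jet.

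2. Read the scores as they stand. Don't subtract a high starting value, or a curve that is high throughout will pass for complete protection.

3. If water is worse than buffer, fix the vehicle, for instance by using isotonic buffer, and rerun the set.

4. If scavenger is worse than its vehicle, the reagent is still adding damage. Try a further cut in dose or time, and repeat the unexposed slides.

5. Check that your final dose protects plasmid from the jet. About 0.1 mM protects almost completely, but you could dilute past the useful range. Passing this test doesn't prove activity inside cells.

6. Carry a scavenger-only slide through the real experiment.

If that slide is clean, make your planned comparison and interpret protection normally. If it is high, or you can't spare the cells for it, report nitric oxide's role in the lymphocytes as undetermined.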